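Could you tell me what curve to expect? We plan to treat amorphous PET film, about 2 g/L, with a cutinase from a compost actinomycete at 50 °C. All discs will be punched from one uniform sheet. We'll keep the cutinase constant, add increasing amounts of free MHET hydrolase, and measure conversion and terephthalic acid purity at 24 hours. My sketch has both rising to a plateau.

Differences in crystallinity often scramble film experiments, but your single uniform sheet takes care of that. Your sketch, though, treats the dose response as fixed, when you are taking one snapshot of two effects that may run on different clocks. A component that disposes of an accumulating inhibitor becomes more useful as a reaction ages. If it also impedes the main catalyst, it can do so from the first minute.

In your tubes, a little film releases the inhibitory intermediate MHET gradually, so after a day the helper may have had little inhibition to lift. Meanwhile it might be covering the cutinase's substrate cleft or competing for the plastic, although neither explanation is established. You could get a downward slope and blame a bad preparation.

I would expect purity to rise, but be prepared for conversion to fall. On dilute powder, free helper can depress one-day conversion from the lowest doses upward, with mixtures still trailing at 36 hours and an optimum near one helper per three hydrolases emerging around 48. Experience elsewhere is mixed, and your enzyme and film may behave differently.

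To find out, use molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and draw separate dose curves for 12, 24, 36 and 48 hours. Base conversion on terephthalic acid, MHET and the diester BHET combined, and express it relative to cutinase alone. Values below one mean net interference. If they are still climbing toward one at 48 hours, keep sampling.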